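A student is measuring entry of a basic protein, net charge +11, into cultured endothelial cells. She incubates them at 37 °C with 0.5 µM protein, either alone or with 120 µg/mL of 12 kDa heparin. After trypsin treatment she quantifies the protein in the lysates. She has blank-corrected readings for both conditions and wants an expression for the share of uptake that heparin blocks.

Count the soluble binding sites relative to protein first. Heparin at c µg/mL and M kDa supplies c/M µM chains. If each binds n proteins, the site concentration is nc/M. For protein at P µM, define R = PM/c, so that protein per site equals R/n.

Measured uptake sums the entry of free protein and of complexes. When R/n exceeds one, long chains can cluster protein into large particles, apparently well endocytosed at 37 °C. The first term falls while the second may grow, so only a dose series reveals the net direction. With sites in ample excess, protein spreads across separate chains and competition dominates. A working starting point is R/n of one third or less.

Here c/M is 10 µM, making R = 0.05. Charge balance gives n ≈ 55/11 = 5, so R/n ≈ 0.01. Sites outnumber protein about a hundredfold, and the protein excess needed for the boost is absent.

The usual expression therefore applies. She should report the blocked share as 1 − (uptake with heparin / uptake alone).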